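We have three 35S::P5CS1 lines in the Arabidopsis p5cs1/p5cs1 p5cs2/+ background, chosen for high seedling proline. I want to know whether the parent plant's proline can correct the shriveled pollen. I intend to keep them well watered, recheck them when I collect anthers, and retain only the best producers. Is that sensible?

Avoiding stress and culling weak producers could leave you nothing informative, because 35S-driven P5CS can go silent at flowering. Instead, give 100 mM NaCl twice weekly from flowering onset to the end, however good the seedlings looked. Grow transgenics, untransformed mutants and wild type with and without salt, and score flowers formed during treatment. Trust a failed rescue only if floral proline in salted transgenics clearly exceeds salted mutants and nears unstressed wild type. That check matters because evidence for the regime is limited. Reduce the dose if wild-type pollen suffers.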